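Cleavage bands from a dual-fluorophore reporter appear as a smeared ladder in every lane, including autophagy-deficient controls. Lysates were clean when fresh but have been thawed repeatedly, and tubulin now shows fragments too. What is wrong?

Your lysates have most likely been degraded by proteases during repeated thawing. They were clean when fresh, tubulin is now fragmented, and the ladder appears without autophagy, all of which point to cleavage in the tube. These samples cannot be rescued for quantification.

1. Prepare new lysates on ice with freshly added protease inhibitor cocktail, 1 mM PMSF and 1 to 2 mM EDTA. Make sure E-64 or leupeptin and pepstatin A are included to cover lysosomal proteases.
2. Clear for ten minutes at 4 °C, reserve a little for the protein assay, and immediately heat the rest in SDS sample buffer. Use 70 °C for ten minutes if the reporter contains mCherry or RFP, since boiling can create extra bands.
3. Store single-use aliquots at −80 °C.

To confirm, run old and new samples side by side, including the autophagy-deficient control. Fresh material should give intact tubulin and a discrete cleavage band that is weak or absent in that control. Any aliquots denatured on the original harvest day may still be usable, so check those before repeating everything.

If the ladder returns, lyse directly in hot buffer containing 2% SDS, or precipitate with 10% TCA at harvest to stop proteolysis immediately.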